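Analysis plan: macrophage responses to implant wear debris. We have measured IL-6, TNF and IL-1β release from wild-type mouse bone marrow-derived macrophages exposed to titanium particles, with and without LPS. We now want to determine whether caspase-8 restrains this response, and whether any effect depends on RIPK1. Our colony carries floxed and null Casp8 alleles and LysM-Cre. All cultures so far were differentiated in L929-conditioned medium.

Cell source. We will compare Casp8 flox/flox LysM-Cre donors with Cre-negative flox/flox littermates, differentiating both in 100 ng/mL recombinant M-CSF. Cells will be replated on day 6 and exposed on day 7.

Rationale. Flox/null marrow in L929 medium can fail to produce deleted macrophages. When one excision removes all caspase-8, progenitors may die while they still need it, leaving undeleted survivors. Two floxed copies may postpone the loss until it is tolerated. We will not block necroptosis during growth, because Ripk3 deletion or necrostatin-1 could conceal the cytokine effect.

Acceptance and comparisons. Before analyzing cytokines, we will require deletion by PCR and immunoblot in differentiated cells, and compare yield and macrophage markers between genotypes. LDH release will accompany every cytokine measurement. Parallel wells will receive 30 µM necrostatin-1 at exposure to test RIPK1 dependence.

Uncertainty. Results are mixed across laboratories, and neither the timing explanation nor the dose requirement has been tested directly. We will therefore pilot the complete combination. Only if deletion or yield stays poor will we consider a Ripk3- or Mlkl-deficient background with matched controls.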